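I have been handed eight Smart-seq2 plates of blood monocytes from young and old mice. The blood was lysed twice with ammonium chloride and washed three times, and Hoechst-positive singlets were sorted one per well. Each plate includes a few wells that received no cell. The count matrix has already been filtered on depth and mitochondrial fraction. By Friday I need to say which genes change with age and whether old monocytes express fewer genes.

First I must score every well for haemoglobin, so that it can enter both models. Hoechst proves that a nucleus was present, but a red cell or reticulocyte can share the drop, and the monocyte still gets the well through filtering. Even after this preparation, roughly two wells in five could carry globin, some heavily. Those reads displace others and could mimic an age-related loss of genes.

I will average log(normalised counts per million + 1) across Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and record globin's share of total counts. Then I will draw histograms of the score and each gene. Separate peaks with the genes rising together suggest co-sorted cells, while an even background reaching the empty wells suggests ambient RNA. I will cut tiers at the valleys, or keep the score continuous if there are none.

Clear monocytes with adequate non-globin depth stay in, with tier as a covariate. The frequency and the benefit of adjusting are poorly established, so I will tabulate tiers by mouse, plate and age, check that clusters do not follow them, and repeat the comparison in globin-free wells.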